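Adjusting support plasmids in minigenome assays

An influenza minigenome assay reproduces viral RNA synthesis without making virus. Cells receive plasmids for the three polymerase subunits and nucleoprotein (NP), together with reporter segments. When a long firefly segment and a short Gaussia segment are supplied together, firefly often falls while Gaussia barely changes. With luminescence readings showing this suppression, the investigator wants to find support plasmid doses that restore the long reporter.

The usual approach is to add polymerase, because it seems limiting, and follow the normalised firefly/Gaussia ratio. Its flaw is that polymerase alone can raise that ratio while lowering raw expression, particularly of firefly. Recovery is more likely when NP rises too, even if extra NP does nothing by itself. Long templates may suffer most when NP becomes scarce relative to polymerase, but this is unproven, and host factors could also be limiting.

1. Prepare four conditions: baseline, extra NP, extra polymerase and both. For the last, scale all four plasmids in proportion. Equalise total DNA with empty vector.
2. Within every condition, transfect firefly alone, Gaussia alone and the pair, in replicate.
3. Divide each raw signal by the matching baseline signal. This gives the change in output.
4. Calculate balance as R = (F together / G together) / (F alone / G alone), using firefly (F) and Gaussia (G) readings from one condition. A value below one means that competition favours Gaussia.
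5. Whenever R increases, examine all four readings. A fall in firefly alone can raise R without any recovery. Report rescue only when raw firefly increases in wells containing both reporters.
6. Take numerical expectations from replicated pilots at your own doses. A tenfold gain in R does not imply tenfold more light.

Low readings with polymerase alone are not sufficient reason to repeat a transfection. Judge technical success from parallel baseline wells, agreement between replicates and, ideally, a control expressed independently of the viral polymerase. Gaussia cannot serve, because it competes and responds to the treatment. Check also whether firefly approaches background, where R becomes unreliable.

These expectations rest on one system. Starting plasmid proportions, reporter length, untranslated regions and cell type may alter them, and competition may be weak if viral proteins are already abundant.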